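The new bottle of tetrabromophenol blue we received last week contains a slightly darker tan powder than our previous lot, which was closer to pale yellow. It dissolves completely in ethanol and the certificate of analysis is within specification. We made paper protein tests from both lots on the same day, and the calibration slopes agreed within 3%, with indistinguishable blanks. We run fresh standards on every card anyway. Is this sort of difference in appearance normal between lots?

Yes, that's normal. Tetrabromophenol blue powder varies in shade between lots, and small differences in particle size, moisture or trace impurities are enough to take it from pale yellow to tan.

Your side-by-side comparison is the test that matters. Slopes within 3% and matching blanks, together with complete dissolution and a certificate within specification, are good grounds to accept the lot, and fresh standards on every card will cover any small remaining difference.

Go ahead and use it with the same recipe. Record the lot number, appearance and comparison results, and keep the bottle tightly closed, dry and out of the light.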